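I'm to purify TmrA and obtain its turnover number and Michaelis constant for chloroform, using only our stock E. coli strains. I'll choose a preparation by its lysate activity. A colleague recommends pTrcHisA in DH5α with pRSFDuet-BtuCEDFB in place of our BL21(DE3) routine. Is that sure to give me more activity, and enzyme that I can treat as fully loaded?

For more TmrA activity, yes. DH5α lysates are severalfold more productive than BL21(DE3) lysates, and the helper brings about a twofold gain in cobalt and activity, despite being nominally T7-driven in a host without that polymerase.

Full loading isn't assured, however, and counting empty protein would depress my turnover number. I'll use the recommended combination, supply hydroxocobalamin and purify anoxically. Then I'll divide moles of cobalt by moles of protein, taking one as complete cobalt occupancy, and report that ratio alongside the kinetic constants for the same batch.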